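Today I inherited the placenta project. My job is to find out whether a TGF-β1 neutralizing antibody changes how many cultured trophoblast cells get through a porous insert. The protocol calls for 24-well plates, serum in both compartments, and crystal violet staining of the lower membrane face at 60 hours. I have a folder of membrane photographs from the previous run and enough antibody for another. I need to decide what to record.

A purple cell appears in those photographs only if it both went through a pore and held on until fixation. Sixty hours in serum leaves plenty of time to let go, and blocking TGF-β1 could loosen attachment. Identical photographs could therefore conceal quite different numbers of cells underneath. I don't know whether trophoblasts shed much, and there is no correction factor to borrow, so I have to look.

This time I'll keep the plate after easing out the inserts. I'll spin down the bottom medium for a live count, fix the floors in 70% ethanol, give them two gentle PBS washes, and score about eight random fields each. Every field average gets multiplied by its surface's area over the field area, since the floor is much bigger than the membrane.

My sheet needs columns for membrane cells, floor plus floating cells, and both together, which is my estimate of crossing. I'll also check viability and include wells with division blocked by titrated mitomycin C. The old folder can only tell me about retained cells.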